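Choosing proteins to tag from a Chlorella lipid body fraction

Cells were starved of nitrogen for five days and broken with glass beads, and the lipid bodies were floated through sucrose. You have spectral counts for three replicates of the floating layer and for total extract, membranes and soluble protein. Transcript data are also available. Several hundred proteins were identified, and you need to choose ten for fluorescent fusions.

Choose mainly by abundance in the floating layer. It is tempting to require enrichment and set the threshold from the major lipid droplet protein, but a true coat protein can show no enrichment over any control in a usable preparation. Ratios compare shares of samples. Contaminants may dilute the coat's share of the floating layer, while shed protein or leftover droplets may raise its share of the controls. Enrichment also admits many scarce, doubtful proteins.

1. Stain for intact droplets and confirm that the known coat protein is abundant. If both checks pass, proceed. Its ratio should neither condemn the preparation nor set a cutoff.
2. Retain proteins with at least two peptides and detection in all three lipid body replicates.
3. Divide each count by protein length, then by the sum of those quotients in that sample. Average the replicates to get abundance.
4. Divide lipid body abundance by abundance in each control separately, flagging absences.
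5. Admit anything in the top 10% by abundance. Also admit proteins with any one of the following: over tenfold enrichment against any control, detection only in lipid bodies, over fivefold transcript induction, or homology suggesting a lipid-related function.
6. Set aside obvious contaminants, rank by abundance, and fill most of your ten slots from the top.
7. At similar abundance, prefer proteins enriched against all controls. Still include a few abundant, unenriched ones, especially any resembling coat proteins. Do not promote a scarce protein for induction alone or reject an abundant one for lacking a hydrophobic anchor.
8. Image each fusion with a neutral lipid stain. Expect only a minority to colocalize. In a foreign host, failure may reflect missing binding partners.

The evidence for this ranking is limited, so adjust the cutoffs as your images come in. Enrichment may deserve more weight in cleaner preparations where known coat proteins are strongly enriched.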